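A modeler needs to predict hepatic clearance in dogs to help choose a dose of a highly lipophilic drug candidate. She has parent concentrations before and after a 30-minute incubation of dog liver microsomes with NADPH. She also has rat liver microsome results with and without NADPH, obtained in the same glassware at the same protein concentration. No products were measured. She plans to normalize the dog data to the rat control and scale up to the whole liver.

That calculation could predict substantial clearance where no metabolism occurred. Write fractional recovery as 1 − B without NADPH and 1 − B − M with it, where B is background loss and M is NADPH-dependent depletion. Then:

Rat control − dog incubation = M(dog) + B(dog) − B(rat).

Limited evidence shows that backgrounds can differ by tens of percentage points despite matched glassware and protein, so M(dog) could be zero. Report recovery and withhold even provisional clearance. Rerun dog microsomes with and without NADPH, because subtracting those recoveries cancels B(dog) and isolates M(dog).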